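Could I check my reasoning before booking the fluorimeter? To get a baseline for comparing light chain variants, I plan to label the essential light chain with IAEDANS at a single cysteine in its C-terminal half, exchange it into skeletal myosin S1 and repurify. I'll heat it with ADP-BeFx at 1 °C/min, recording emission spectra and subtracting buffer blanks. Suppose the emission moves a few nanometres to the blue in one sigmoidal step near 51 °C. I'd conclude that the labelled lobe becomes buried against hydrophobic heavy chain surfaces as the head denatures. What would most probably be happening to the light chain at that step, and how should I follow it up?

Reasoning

What does a blue shift tell me? The dye's surroundings have become less polar or less able to relax around it. The natural reading is burial against denatured heavy chain. But the spectrum does not identify whose surface the dye touches.

Could the light chain instead be leaving? It grips a heavy chain helix noncovalently, and warming loosens that grip. Exchange protocols rely on this. Light chains are also small, acidic and very soluble, so they can stay in solution while heated heavy chain aggregates. Could that give a blue shift? Yes, it could. A dye on the surface of the folded lobe may meet the light chain's own hydrophobic residues as the lobe melts or its binding face is vacated.

Does the temperature help me choose? Nucleotide-free S1 unfolds at a little under 50 °C. ADP-BeFx stabilizes the motor domain and moves its main transition into the middle or upper fifties. A step at 51 °C would then precede most motor unfolding. That fits a local event in the light chain region better than burial in a denatured head.

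Could scattering explain it? Buffer blanks would not remove scatter from aggregates. Still, IAEDANS emits far from its excitation wavelength, so I rank that lower.

I think the light chain is most probably unfolding in its labelled lobe and letting go of the heavy chain, with the dye sensing the light chain itself. I am moderately confident of that, and much surer that the shift alone cannot establish burial.

Book the fluorimeter, and run the free labelled light chain through the same ramp. A similar shift would show that heavy chain is unnecessary. Then take S1 samples below, at and well above the step, spin them, and examine both fractions on a fluorescent gel. I expect the label to remain mostly soluble as the heavy chain pellets.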